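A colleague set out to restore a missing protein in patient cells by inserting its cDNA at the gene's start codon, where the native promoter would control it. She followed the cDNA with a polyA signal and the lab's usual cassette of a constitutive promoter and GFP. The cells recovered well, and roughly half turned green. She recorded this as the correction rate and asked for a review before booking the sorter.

The correction rate has not been measured yet. Independently driven GFP can shine while the cDNA yields essentially nothing, possibly because its promoter suppresses the native one, even across a polyA. Some loci tolerate this layout and the evidence is narrow, so she should stain for the protein. The background-corrected positive fraction divided by the green fraction should approach one. If it is low and integration is correct, sorting cannot help. She should remove the internal promoter and the cDNA's stop codon, join cDNA to GFP through P2A, and check for normal protein levels.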